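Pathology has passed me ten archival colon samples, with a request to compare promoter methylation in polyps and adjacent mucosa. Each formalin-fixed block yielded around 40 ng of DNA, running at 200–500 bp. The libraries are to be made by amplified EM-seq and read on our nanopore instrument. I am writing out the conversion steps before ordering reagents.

With so little DNA going onto that sequencer, I should consider the denaturation step. If these were 5–10 kb fragments, I would choose about 67% formamide at 80 °C, because gentler heating probably leaves more long strands unbroken between their adapters.

But this DNA runs at 200–500 bp. The long molecules were gone before the tubes reached me, and milder denaturation cannot put them back together. I know of no demonstrated advantage for inserts this short, so the standard procedure stands.

I will skip shearing, include an unmethylated spike-in, ligate adapters and protect with TET2/BGT. After cleanup, I will combine 16 µL of eluate with 4 µL formamide, hold it at 85 °C for 10 minutes, and cool it on ice. Deamination and PCR will follow the kit, with bead ratios that keep small fragments.

I will read conversion off the spike-in and count coverage after deduplication. I should also tell pathology to expect reads of a few hundred bases, which can still answer their question about promoter methylation levels.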